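Can a result be perfectly repeatable and still leave something out?

A plant gene with duplicated first exons can make two transcripts. One forward primer may amplify the minor form better, probably because the untranslated leaders differ, so that form dominates the clones in every replicate. Another primer can reverse the majority.

In human copy-number testing, a variant beneath a primer can stop one gene copy from amplifying. The assay then returns a convincing whole number that is one too low, until independent primer sites expose it.

In each case, a single way of recognising sequences decides which get counted.

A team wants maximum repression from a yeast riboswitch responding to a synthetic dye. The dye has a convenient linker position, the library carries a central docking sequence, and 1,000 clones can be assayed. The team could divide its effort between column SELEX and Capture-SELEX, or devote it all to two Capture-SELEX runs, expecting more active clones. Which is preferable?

The second option uses the same recognition step twice, so it would repeat that step's omissions.

- The capture oligonucleotide corresponds to the lone primer.
- A docking sequence hidden by folding corresponds to the altered primer site.
- The dominant capture hit corresponds to the overamplified transcript.

Two runs could thus agree on a moderate switch while both losing a better one. Unlike a second primer, however, the column changes what is rewarded: it selects binding without demanding switching, so its useful clones can be scarce.

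Divide the effort anyway. Capture selects against aptamers that incorporate the docking sequence into their fold, and the strongest regulator can be one, though this is not guaranteed. Screen about 100 clones each from capture rounds five and seven, and column rounds six, eight and ten. Once capture hits recur, spend the remainder on late column pools, judging individual clones and ignoring low medians.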